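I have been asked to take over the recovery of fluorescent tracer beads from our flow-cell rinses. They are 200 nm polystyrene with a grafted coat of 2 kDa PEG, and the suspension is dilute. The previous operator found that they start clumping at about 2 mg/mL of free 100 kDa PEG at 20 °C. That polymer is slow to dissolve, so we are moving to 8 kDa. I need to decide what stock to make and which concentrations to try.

The usual approach is to scale the old dose by coil size, which gives 3 mg/mL from the hard-sphere attraction or about 14 mg/mL from overlap concentration. Both are far too low for grafted beads like these, and a series built around either would probably stay dispersed. The coat may admit small coils and mask their short-ranged attraction, although that explanation is untested.

I will instead multiply the old mass concentration by 40–50, with no further molecular-weight conversion. That puts onset near 80–100 mg/mL. Mixed 1:1, a 200 mg/mL stock would barely get there, so I will make 300 mg/mL.

My final concentrations will be 0, 40, 60, 80, 100, 125 and 150 mg/mL, all at 20 °C and at the bead concentration of a real rinse. Short chains should give rapid separation, so I will look for sediment and confirm that it redisperses when diluted below onset. The factor has thin support, so I will refine around the first positive tube, or go higher if none responds.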